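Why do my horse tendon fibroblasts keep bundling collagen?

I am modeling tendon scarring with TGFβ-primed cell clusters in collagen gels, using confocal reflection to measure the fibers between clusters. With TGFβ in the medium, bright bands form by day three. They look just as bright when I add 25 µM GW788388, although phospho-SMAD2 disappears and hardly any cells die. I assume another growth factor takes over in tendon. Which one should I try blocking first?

Try less GW788388 before looking for another factor. In human dermal fibroblasts, its dose response can be U-shaped, with suppression at low micromolar doses that is lost above roughly 10 µM. LY2109761 behaves similarly, and at 20 µM it can drive remodeling through MEK–ERK without added TGFβ. SMAD stays off and the cells survive, so your controls would miss this.

Set up 0.25, 0.74, 2.2, 6.7 and 20 µM, plus your current dose, adding the drug 90 minutes ahead of TGFβ. Keep DMSO equal throughout and at most 0.2%. Duplicate the series without TGFβ, since bands brighter than vehicle there reveal stimulation by the compound.

For each dose, divide the drop in reflection from the TGFβ control by the difference between the TGFβ and vehicle controls. Look for inhibition that rises and then falls. Use the lowest nontoxic dose that suppresses both bundling and SMAD without raising phospho-ERK relative to total ERK.

The ERK explanation has not been established for GW788388, and horse cells may respond differently, so let your own titration settle it.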